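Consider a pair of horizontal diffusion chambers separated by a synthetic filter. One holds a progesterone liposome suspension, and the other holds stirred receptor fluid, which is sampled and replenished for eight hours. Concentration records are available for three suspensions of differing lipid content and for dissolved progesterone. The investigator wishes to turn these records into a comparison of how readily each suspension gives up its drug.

Every measured molecule has both left its formulation and crossed the filter, so each rate reflects both processes. As a rough model, write total resistance as R(f) + M(m) + I(f,m), representing formulation f, membrane m and their interaction.

A solution contains no vesicles and so reveals nothing about I. Two filters with equal M can therefore rank suspensions differently. Increasing I also enlarges the solution-to-suspension gap, which disqualifies that gap as evidence of suitability. To expose I, we must change the filter under every suspension, especially the most lipid-rich, keeping pore size fixed.

The amount delivered equals what the receptor contains plus what sampling removed. Per area A, this is Q = (CV + vS)/A, with present concentration C, receptor volume V, withdrawn volume v and summed previous concentrations S. Where Q = k(√t − √L) fits, k is the rate and L the lag.

Without membrane effects, k₁/k₂ should stay near one for every suspension, so estimate it with confidence intervals from about six replicates. Trapping also predicts drug in the filter, so assay ethanol extracts. Reject the filter that combines lower k, higher L and more trapped drug.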